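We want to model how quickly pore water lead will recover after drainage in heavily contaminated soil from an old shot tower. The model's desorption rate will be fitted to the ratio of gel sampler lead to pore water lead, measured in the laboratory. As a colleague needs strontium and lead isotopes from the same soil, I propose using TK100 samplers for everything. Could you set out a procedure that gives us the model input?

Add Chelex samplers for your model. In heavily contaminated soil, TK100 lead runs about three to ten times higher, so a ratio near 0.2 can become 0.7 or exceed 1. Your fit would interpret that as much faster desorption. The excess probably comes from the resin acidifying its surroundings, though method and run differences may contribute. Chelex is the best starting point, without being established as the true value.

1. Sieve the soil and wet it to 100% water holding capacity. At 24 °C, allow 24 hours of incubation and 24 hours of deployment, with three samplers per resin.
2. Soak each Chelex layer in 10 mL of 1 M HNO3 for 24 hours. Treat TK100 with 0.01 M HCl for 1 hour, 2 M for 24 hours, then 6 M for 24 hours, using 10 mL each time. Read its lead in the final fraction.
3. Multiply the eluate concentration by the combined layer and eluate volume. Divide by recovery, 0.95 for Chelex or 0.56 for TK100, to get the mass m.
4. Work out cDGT = mΔg/(DAt), with Δg the diffusion layer thickness, D the diffusion coefficient, A the window area and t the deployment time.
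5. Divide cDGT by pore water lead to get R. A value over 1 means mobilization or measurement error, and should not be fitted. Staying below 1 does not guarantee undisturbed soil.

Before using TK100 ratios, or holding that resin responsible for a difference, run both samplers in a stirred, pH-buffered lead standard and correct calibration errors. Follow that with paired soil deployments and pH readings at each face. Acidification accompanying higher TK100 lead favours Chelex, a gap alone leaves the reason unknown, and agreement permits either. Avoid a fixed conversion, since poor buffering may increase the gap.

Give your colleague the TK100 samplers, with column purification for strontium isotopes, and fit your model to the Chelex R.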